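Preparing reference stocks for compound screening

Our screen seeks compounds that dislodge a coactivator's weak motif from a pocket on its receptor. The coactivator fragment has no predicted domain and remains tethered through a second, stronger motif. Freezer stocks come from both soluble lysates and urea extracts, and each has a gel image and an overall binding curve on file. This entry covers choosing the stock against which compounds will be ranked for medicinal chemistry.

1. Use fragment lysed cold with lysozyme and never exposed to urea, guanidine or heat. Local structure may align its motifs and may not return after denaturation. A poorly seated motif is easier to dislodge, which flatters compounds.

2. Make weak-motif deletion and inactive-anchor controls by the same route, so that differences reflect the mutations.

3. Measure overall affinity without washing, which would exaggerate off-rate differences. Never approve stock on this alone, because the anchor can mask most of a defect.

4. Titrate each stock against a pocket-specific polarization probe, since this tests the site being screened. Determine probe Kd for every receptor batch. Given total receptor P, probe L, fragment C and bound probe B, free receptor is R = Kd × B/(L − B). Bound fragment is X = P − B − R, and the competition constant is Kc = R × (C − X)/X.

5. Look for Kc near the overall dissociation constant and weaker binding by the deletion. Together these indicate cooperating motifs.

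6. Admit urea stocks only if Kc matches native material, and check intact mass to exclude clipping. Evidence for this damage is sparse, and truly flexible linkers should pass.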